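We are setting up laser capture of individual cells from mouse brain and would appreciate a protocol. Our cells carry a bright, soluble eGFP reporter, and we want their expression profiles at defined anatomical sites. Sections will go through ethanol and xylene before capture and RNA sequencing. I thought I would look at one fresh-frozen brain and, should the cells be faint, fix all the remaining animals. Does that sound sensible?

A faint fresh-frozen section could wrongly persuade you that fixation is necessary, and you would generally pay in RNA yield and quality. Bright cortical microglia stay identifiable after dehydration in unfixed, sucrose-treated brain, where the sucrose might be limiting signal loss. Even with an overnight soak, the sections' RNA integrity number (RIN) exceeds 8.

Spend your test animal finding out whether that holds for your line. Working RNase-free, perfuse 20 ml of PBS and then 20 ml of 20% sucrose in PBS. Soak the brain in chilled 30% sucrose overnight, freeze it in isopentane at −40 °C, and store it at −80 °C.

Cut 8-µm sections at −25 °C. Take slides straight from −80 °C into successive one-minute baths of 70%, 95%, 100% and 100% ethanol, then two five-minute xylenes. After at least an hour of vacuum drying, count cells at 20× and measure RIN.

Only invisible cells should prompt you to consider light fixation. With clear cells and a RIN of about 8 or more, leave the remaining brains unfixed.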